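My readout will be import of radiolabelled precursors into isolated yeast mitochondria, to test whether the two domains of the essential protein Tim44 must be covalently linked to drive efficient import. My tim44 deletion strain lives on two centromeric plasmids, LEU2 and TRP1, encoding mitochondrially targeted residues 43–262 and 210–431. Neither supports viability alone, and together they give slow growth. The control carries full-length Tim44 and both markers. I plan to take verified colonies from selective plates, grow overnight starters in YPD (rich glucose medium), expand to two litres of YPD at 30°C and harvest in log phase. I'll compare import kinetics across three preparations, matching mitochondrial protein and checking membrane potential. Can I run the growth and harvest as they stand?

The obvious concern in YPD is plasmid loss, but your strain polices that itself, since a cell losing either fragment stops growing. The control can lose a dispensable marker harmlessly. Glucose will reduce mitochondrial yield and respiratory capacity, but both strains share the medium, and you are matching protein and checking potential.

The fragments themselves raise a different problem. They share residues 210–262, which means about 160 base pairs of identical DNA if both came from the native gene. That is ample for homologous recombination in yeast, and the product would encode targeted, full-length Tim44. Such a cell would escape the slow growth.

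Whether that matters depends on the expansion. Two litres in log phase hold roughly 4 × 10¹⁰ cells, about 15 doublings from a million-cell colony that has already been through 20. If a recombinant grows twice as fast, those last 15 doublings enrich it about 30,000-fold, so one cell in 100,000 becomes roughly a quarter of the harvest. At one and a half times the growth rate, enrichment is nearer 200-fold, but recombinants arising early in the colony have a long head start. These figures are illustrative, but they put substantial contamination well within reach.

Those mitochondria would have a good membrane potential and import efficiently, suggesting that linkage matters less than it does. Verifying the starting colony could miss a rare recombinant, and all three preparations would face the same selection. Medium lacking leucine and tryptophan would not reliably protect you either, because a recombinant can keep both markers.

So I would not run it as it stands. First, recode the overlap in one plasmid with synonymous changes that break up the DNA identity, and rederive the strain. You can then use your YPD growth and harvest as planned. Second, immunoblot each mitochondrial preparation beside a dilution series of the control, and use only those showing both fragments and no detectable full-length Tim44.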